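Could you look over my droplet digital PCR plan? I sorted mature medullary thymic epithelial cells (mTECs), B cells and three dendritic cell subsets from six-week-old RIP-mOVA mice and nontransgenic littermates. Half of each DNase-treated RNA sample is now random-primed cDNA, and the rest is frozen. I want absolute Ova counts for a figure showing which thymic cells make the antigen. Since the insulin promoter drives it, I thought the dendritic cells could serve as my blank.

Counting positive droplets in random-primed cDNA is the usual approach, but sense and antisense RNA produce identical droplets. Your blank is also unsafe. Ordinary qPCR finds Ova in several RIP-mOVA antigen-presenting subsets, including dendritic cells, although RIP-OVAhi, with the same promoter, gives signal only in mature mTECs. Antisense transcription is a plausible but unproven cause.

Use the littermates as blanks and survey every population. Measure an epithelial marker too, scaling both targets to mature mTECs. Ova far above the marker argues against carryover.

Most importantly, divide the frozen RNA among three reverse transcriptions. Use the reverse primer alone to copy sense RNA, the forward primer alone to copy antisense RNA, and enzyme without primer to measure self-priming. Switch to tagged primers if that background is substantial, and validate the assay on RNA of known orientation.

Subtract background to obtain sense copies (S) and antisense copies (A), then plot S and S/(S+A). Confirm with in situ hybridization for sense RNA alongside cell markers, allowing that dendritic cells might really express Ova.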